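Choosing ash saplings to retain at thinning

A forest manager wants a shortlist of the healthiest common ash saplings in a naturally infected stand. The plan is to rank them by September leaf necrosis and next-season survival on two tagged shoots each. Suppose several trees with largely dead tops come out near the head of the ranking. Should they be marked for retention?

Look at the leaf counts behind those ranks. On naturally infected ash saplings, shoots exceeding 20 leaves are less necrotic and much less likely to die by the next season, on the evidence of one small, unmatched comparison. Most are collar sprouts on severely damaged trees, so a single tag can lift a poor tree up the list.

Remove those shoots from the main calculations and list their share, necrosis and mortality separately. Rebuild the shortlist from crown dieback scores, leaving the trees with dead tops off it.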